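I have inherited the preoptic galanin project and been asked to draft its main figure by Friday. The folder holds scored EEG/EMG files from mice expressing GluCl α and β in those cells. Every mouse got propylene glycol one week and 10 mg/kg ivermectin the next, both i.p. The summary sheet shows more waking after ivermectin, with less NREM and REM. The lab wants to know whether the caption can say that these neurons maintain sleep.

Before writing any caption, I need to give ivermectin to mice without a working channel. The drug at 10 mg/kg can produce this whole pattern unaided, and agreement across animals would not distinguish it from silencing. On Friday I can report only that the result matches ivermectin's own effect. These cells may regulate sleep, but I cannot claim that even tentatively from these files.

I'll request β-only mice with the same surgery, record a baseline day, and follow each test dose for at least two days. I'll begin with 5 mg/kg, since 2.5 may do nothing even with both subunits. That narrow range is thinly supported, so I need unchanged control sleep, with confidence intervals tight enough to exclude an effect like ours. I'll also verify silencing with day-two c-Fos and a galanin marker.

Then I'll rerun both groups, vehicle first, at one circadian time, keeping four days of light and dark phases separate. My estimate is the two-subunit ivermectin-minus-vehicle change less the β-only change, tested as an interaction. Extra controls at 10 mg/kg would show whether our old effect exceeds the drug's.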